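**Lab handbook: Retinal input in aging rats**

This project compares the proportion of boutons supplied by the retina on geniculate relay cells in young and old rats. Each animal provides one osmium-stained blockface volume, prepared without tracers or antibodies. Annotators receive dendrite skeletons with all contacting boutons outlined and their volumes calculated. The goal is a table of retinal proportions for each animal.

Large boutons with pale mitochondria can belong to local interneurons as well as to the retina. Interneuron dendritic terminals (F2 boutons) overlap with retinal ones in both features, and their inhibitory fine structure may be unresolvable. Sorting by appearance can therefore make a change in interneuron contacts look like retinal aging.

1. **Grade mitochondria in boutons of all sizes.** Enter pale, dark, ambiguous or absent after viewing successive slices. Small boutons matter because some are retinal.
2. **Retain boutons without mitochondria.** Omitting them shrinks the denominator. Inspect their axons, where you will usually find dark mitochondria.
3. **Look all around every pale or ambiguous bouton for incoming synapses.** This is the key step. A terminal that both gives and receives synapses is F2, however light its mitochondria are.
4. **Trace each surviving candidate.** An incoming synapse can be missed, so origin provides a second test. A dendrite bearing presynaptic sites indicates an interneuron. An axon whose mitochondria stay pale supports retinal identity. Enter cut-off or doubtful processes as unresolved.
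5. **Audit the triads.** Here retinal and F2 boutons contact the same dendrite side by side, making errors likeliest. When two accepted boutons are joined by a synapse, the postsynaptic one is probably F2.
6. **Tabulate R/N to (R+U)/N as the putative retinal fraction.** R counts passing candidates, U unresolved candidates and N all boutons. List the pale boutons found to be F2. The range describes doubt about identity and excludes variation between rats.
7. **Separate branch orders and dendrite types.** Triad-bearing and triad-free dendrites can differ, so uneven sampling could mimic an age effect.
8. **Grade known interneuron terminals blind at both ages.** Support for this procedure is limited, comes from mice and varies by lab. We need to see how often our own preparation misleads us, without borrowing correction factors.

Label unscreened tables "Putative retinal boutons; may include interneuron dendritic terminals."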